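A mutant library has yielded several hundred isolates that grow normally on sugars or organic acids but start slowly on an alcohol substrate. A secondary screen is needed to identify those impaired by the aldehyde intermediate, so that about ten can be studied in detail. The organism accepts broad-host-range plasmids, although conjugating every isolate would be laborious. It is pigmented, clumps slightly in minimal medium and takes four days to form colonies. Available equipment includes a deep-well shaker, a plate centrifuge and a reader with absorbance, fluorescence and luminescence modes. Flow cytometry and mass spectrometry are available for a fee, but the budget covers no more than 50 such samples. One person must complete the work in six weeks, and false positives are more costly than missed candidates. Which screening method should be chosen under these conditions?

Choose a colorimetric aldehyde assay on supernatants, then confirm in cell lysates. It needs no conjugation, and removing cells avoids most interference from pigment and clumps. Supernatant alone risks false positives, at least for formaldehyde, because lagging mutants can leak it while internal levels stay normal.

Grow isolates in deep-well plates on a permissive substrate, wash, and add the alcohol. Sample at about 0, 2, 6 and 24 hours, using Nash reagent for formaldehyde or MBTH for other aliphatic aldehydes. Include the parent, cell-free blanks and spiked medium on each plate, and normalize to pellet protein.

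Retest the top 40 in triplicate, adding a growth test on permissive substrate with and without alcohol to separate poisoning from poor utilization. Inoculate about 15 at OD600 0.2 and bead-beat pellets from 5 mL samples throughout the lag. Assay cleared lysates with Purpald, checking spike recovery. Favor isolates with more internal aldehyde than the parent and falling viability. Confirm by mass spectrometry and complement the best ten.

A plasmid biosensor is preferable only if a first-week pilot detects no aldehyde in either fraction, and then only for alcohol-sensitive isolates.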